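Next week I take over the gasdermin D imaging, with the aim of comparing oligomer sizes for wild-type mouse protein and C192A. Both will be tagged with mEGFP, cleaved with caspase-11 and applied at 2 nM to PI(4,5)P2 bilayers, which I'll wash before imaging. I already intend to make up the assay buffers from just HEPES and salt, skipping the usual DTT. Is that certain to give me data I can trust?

It is the right choice, though it guarantees less than I'd like. Under these conditions, half an hour in 1 mM DTT thins out the wild-type spots, as does TCEP or 2-mercaptoethanol, so protecting the cysteines in the customary way costs signal. But the picture is mixed from one lab to another, and I can't promise a gain with our protein until I look.

I'll take a single cleaved batch at 2 nM and set up two tubes at the same pH, one with 1 mM DTT. After 30 minutes, both go onto matching bilayers, with uncleaved protein as my blank.

Plenty of spots also won't prove that assembly is normal. On preformed bilayers, C192A reaches wild-type density while forming mostly dimers and trimers. So I need two readings in order: dilution-corrected spots per area to catch lost signal, and then brightness to judge size.

I'm going ahead with HEPES and salt. DTT earns a place only if its tube comes out well above the blank and no worse than the plain tube on both readings.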